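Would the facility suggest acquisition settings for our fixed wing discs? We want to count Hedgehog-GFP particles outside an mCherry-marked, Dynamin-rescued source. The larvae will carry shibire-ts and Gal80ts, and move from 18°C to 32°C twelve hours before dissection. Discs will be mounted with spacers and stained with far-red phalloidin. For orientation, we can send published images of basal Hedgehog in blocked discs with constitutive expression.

Thank you. We would normally set up from example images, but yours show tissue that was full of the protein before treatment, and your own will begin making it at treatment. Where a substance stands after prolonged supply reflects storage and rearrangement as well as delivery. It can be a poor map for a first wave.

If we centred the scan on the published planes, we would lose much of your signal and hand you misleadingly low counts. Basal membrane accumulation is what constitutive Hedgehog does under the block, perhaps because earlier protein shifts there or the overall load is greater. When synthesis and the block start together, expect separate puncta, favouring the apical side although some are basolateral, and no basal buildup.

We will therefore collect the whole thickness of each disc, including the lumen, with a step of about 0.5 µm. The apical preference is only qualitative, so we will not crop the basal end either. Overlying peripodial cells may express your construct, and we will distinguish them in side views.

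Please supply unblocked and constitutive controls, and uninduced discs on which we can set intensity and size cutoffs, starting from a minimum volume of 0.03 µm³. We will count in three dimensions and only then select figure planes from XZ projections, most likely at apical and subapical levels.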